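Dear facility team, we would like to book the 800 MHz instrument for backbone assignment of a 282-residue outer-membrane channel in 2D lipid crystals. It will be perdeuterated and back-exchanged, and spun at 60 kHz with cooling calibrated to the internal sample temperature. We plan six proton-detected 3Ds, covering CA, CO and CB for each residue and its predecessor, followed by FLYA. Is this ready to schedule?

Frictional heating is what users most often ask about, but your calibrated cooling covers it. We paused instead at the number of residues to be connected by indirect comparison. Joining things through values they have in common works while those values are distinctive, and produces rival solutions once they recur.

Your six spectra associate carbons only through their amide signal. In a channel this long, some amides will overlap and many carbon shifts will look alike, which is probably why even excellent spectra may yield automated assignments for just a quarter of the sequence. You could finish the booking with most of your peaks unusable and have to queue again.

Please keep all six and add one complete pair to the request now. Either a 4D CO/CA pair or a 3D nitrogen-linking pair can roughly double coverage, although experience is limited and neither is known to be more efficient. We will record (H)CANH first and run short trials to estimate durations. Given sufficient signal, we will acquire (H)COCANH and (H)(CO)CACONH with nonuniform sampling, and otherwise (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Returns fall off after that, so book eight spectra and reserve your own time for checking and extending FLYA's stretches.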